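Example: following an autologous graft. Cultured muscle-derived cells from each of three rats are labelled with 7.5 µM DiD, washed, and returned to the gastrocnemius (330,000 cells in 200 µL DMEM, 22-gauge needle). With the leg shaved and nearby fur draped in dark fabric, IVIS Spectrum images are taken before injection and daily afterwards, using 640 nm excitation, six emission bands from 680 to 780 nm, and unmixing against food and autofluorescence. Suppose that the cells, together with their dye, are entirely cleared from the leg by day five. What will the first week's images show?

DiD absorbs strongly near 640 nm and emits at around 665 nm, with a tail extending through the collected bands. Light at these wavelengths passes through a few millimetres of tissue well enough that 330,000 brightly labelled cells, concentrated under shaved skin, should be readily detected.

Could the medium or the needle wound produce a spot that passes for cells? Either would need to emit appreciably under 640 nm light, with a spectrum close enough to DiD's to survive unmixing. The riboflavin and phenol red in DMEM absorb mainly blue and green light, and 200 µL of fluid is absorbed within roughly hours. A needle track causes slight bleeding and inflammation, but blood mainly absorbs light, and any added far-red autofluorescence should be tiny beside the graft's signal. Neither would sustain a convincing spot.

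The unmixed signal will therefore follow the dye in the leg, with some daily variation from positioning and depth. Since the dye leaves with the cells in this example, none remains in debris or local macrophages.

**All three rats will show only background before injection, then a clear, localized DiD signal over the injected gastrocnemius. It will fade as the cells are cleared, reach about the pre-injection level by day five, and stay there on days six and seven.**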